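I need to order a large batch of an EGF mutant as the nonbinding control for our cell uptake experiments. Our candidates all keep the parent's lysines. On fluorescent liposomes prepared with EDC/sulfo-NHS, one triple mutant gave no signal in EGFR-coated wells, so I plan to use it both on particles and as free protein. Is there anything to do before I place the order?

Hold the order, because your control may still bind EGFR. Substitutions outside lysines can spoil amine conjugation, probably by cutting yield or turning the binding surface inward.

Prepare small amounts of parent and mutant with matching Avi-tags at an end remote from that surface. Biotinylate using BirA and dialyze out free biotin. Titrate both onto the same neutravidin liposome stock, then retest at equal loading, going no higher than the parent's optimum. Buy the mutant only if it stays negative while the parent binds, and SPR with the free proteins agrees.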